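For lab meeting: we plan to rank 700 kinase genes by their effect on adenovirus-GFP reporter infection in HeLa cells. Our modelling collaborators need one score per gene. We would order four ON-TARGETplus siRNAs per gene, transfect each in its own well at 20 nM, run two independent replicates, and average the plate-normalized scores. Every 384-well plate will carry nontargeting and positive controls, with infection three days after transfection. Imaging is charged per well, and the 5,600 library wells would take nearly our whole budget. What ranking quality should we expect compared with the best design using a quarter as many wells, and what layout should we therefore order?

My 5,600 wells come from 700 genes, four siRNAs and two replicates. With 1,400 wells I could test one siRNA twice, two siRNAs once, or a pool of all four twice. The comparison depends on which errors the extra wells remove.

Plate drift and failed transfections should be handled by normalization and the controls. The likelier source of a misleading ranking is seed-mediated repression of unintended transcripts. Infection depends on many host genes, and at 20 nM these effects can rival or exceed the effect of losing the intended kinase. ON-TARGETplus chemistry reduces them without abolishing them. They reproduce across replicates, and nontargeting controls cannot correct for other seeds.

Averaging four sequences roughly halves that error, so I would not drop to one or two. But a pool contains the same four sequences, each at 5 nM. That weakens each seed effect, while knockdown usually stays near that of the better members. Separate wells dilute a good siRNA's score with those of any duds.

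What eight wells clearly buy is lower measurement noise. For illustration, I give the true signal a variance of 1, single-siRNA off-target effects 2, and well noise 0.3. The separate design has error variance 2/4 + 0.3/8, giving a correlation with truth of about 0.81. If pooling averages seed effects similarly, duplicate pools have 2/4 + 0.3/2, giving 0.78. These inputs are guesses, and seed effects need not fall linearly with dose, but slightly stronger knockdown would erase that gap. Separate wells would also reveal disagreement between siRNAs, though the modellers only want one score.

I therefore expect similar, moderately accurate rankings from both designs, and although results differ between labs on whether pools match separate siRNAs, the main risk is spending the whole budget for little gain. I would order one four-siRNA pool per gene and run it at 20 nM total in two independent replicates, using 1,400 library wells plus the planned controls. Some of the savings should go to retesting the leading genes with independent sequences.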